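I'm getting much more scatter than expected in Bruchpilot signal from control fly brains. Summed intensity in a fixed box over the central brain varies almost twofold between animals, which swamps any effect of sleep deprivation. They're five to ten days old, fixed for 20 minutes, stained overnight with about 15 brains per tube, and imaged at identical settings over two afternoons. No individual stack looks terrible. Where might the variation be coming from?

My best bet is uneven antibody penetration. Overnight is short for nc82 in whole brains, and 15 in a tube can clump and receive different exposure while each still looks respectable. Try five or six per tube in 300 to 500 µl on a nutator, with 0.5% Triton, and give primary and secondary two to three days each at 4°C. Use one master mix, remove tracheae, and keep fixation timing consistent, since brains dissected first can otherwise wait or fix much longer than the last.

Next is the measurement. A fixed box captures different amounts of neuropil depending on size, tilt and compression, and summing includes background. Use background-subtracted mean intensity within a 3D neuropil mask or a defined structure. Mount everything the same way up with spacers, because signal falls with depth.

Imaging sessions can also differ despite identical settings, through laser drift or time in mountant. Warm up the lasers, standardise the interval after mounting, and image a fluorescent reference slide each session. Biology probably adds a smaller share, so use one sex, a one to two day age window and a fixed dissection time, since Bruchpilot varies with age and time awake.

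You can sort most of this out from your existing stacks. Reslice the five brightest and five dimmest and compare intensity profiles. Bright rims with dim cores indicate penetration, whereas steady fading away from the coverslip indicates optical loss. Then remeasure with a mask and plot against tube, afternoon, imaging order and brain size. If masking shrinks the scatter, it was the box, while clustering by tube or afternoon points to staining or imaging respectively.

For the real experiment, stain control and deprived brains together, distinguished by a small optic lobe nick, and interleave their imaging. Normalise to controls within each tube and run at least three independent batches. If scatter persists, endogenously tagged Bruchpilot imaged by native fluorescence avoids antibody penetration altogether.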